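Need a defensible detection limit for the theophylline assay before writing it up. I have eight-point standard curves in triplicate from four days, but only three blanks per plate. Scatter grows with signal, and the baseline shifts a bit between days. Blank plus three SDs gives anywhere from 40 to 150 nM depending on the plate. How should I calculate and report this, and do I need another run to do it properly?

Calculate one limit from the pooled data. An SD from three blanks is so uncertain that your 40 to 150 nM spread could be sampling noise alone.

Subtract each plate's own blank mean, then pool the within-plate blank variances, which gives eight degrees of freedom from four plates. Fit each curve with weighting based on the replicate variance, using a four-parameter logistic if it is sigmoidal. If slopes differ between days, convert to concentration before pooling.

Following the CLSI EP17 approach, the limit of blank is the blank mean plus 1.645 blank SDs, and the detection limit is that plus 1.645 SDs of a low-concentration sample. Pool the latter from standards near the limit, which allows for your growing scatter. With only eight degrees of freedom, use the t value of 1.86 instead.

That is enough for a paper if you call it an estimate and have standards near that level. I would still run one confirmation plate with 20 independently prepared blanks and 20 replicates each at about 50, 100 and 150 nM in your sample matrix, looking for about 95% to exceed the limit of blank. Formal validation needs about 60 blanks and 60 low samples across days.

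Report the formula, weighting, matrix, and numbers of replicates and days. Give the quantitation limit separately, as the lowest concentration with CV and bias within 20%.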